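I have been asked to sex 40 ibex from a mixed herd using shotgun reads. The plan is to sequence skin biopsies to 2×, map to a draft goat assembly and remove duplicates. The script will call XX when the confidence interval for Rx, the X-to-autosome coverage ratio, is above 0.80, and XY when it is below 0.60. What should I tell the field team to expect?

My forecast would rest on limits established for a different subject, in this case humans. Such limits build in their source's typical values, so they promise familiar behaviour whether or not it is coming. I am reminded of the oxidant diamide: a dose that bacteria outgrow in broth can leave agar plates bare, probably because isolated cells cannot clear it together.

Here the untested assumption is that ibex reads on a goat draft give females about 1.0. Sheep on Oar_v4.0 give only about 0.74, and males 0.42, possibly through incomplete assembly. If ibex do likewise, females will go unassigned and the herd will look mostly male. That is only a suspicion.

I will tell the team to expect two groups, roughly twofold apart, at positions still to be measured. I will process a few known males and females identically, plot everything, and put two cutoffs in the observed gap, requiring each animal's whole interval to clear one. The sheep limits, 0.65 for XX and 0.50 for XY, would need that same check before I used them.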